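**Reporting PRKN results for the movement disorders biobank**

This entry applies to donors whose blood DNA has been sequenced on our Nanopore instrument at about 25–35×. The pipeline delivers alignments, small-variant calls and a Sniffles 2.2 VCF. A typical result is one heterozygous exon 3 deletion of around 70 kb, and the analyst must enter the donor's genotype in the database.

Enter "undetermined" until you have checked depth across the whole gene. Default calling can find one deletion and overlook a larger one in trans.

1. Plot binned depth, including a few megabases per side, and compute 2 × depth / diploid baseline. This shows copy number regardless of calls. Set bin width from normal regions so that one-copy changes exceed noise.
2. Repeat Sniffles with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This can retrieve deletions over 50 kb whose centre-to-flank ratio strayed from 0.5 past the default limit of about 0.66.
3. Require junction reads and matching depth edges for new calls, because the false-positive rate of these settings is unknown.
4. Use depth or optical mapping for large gains, because retuning and realigning may still leave them uncalled.
5. Phase any pair, since both variants could share a chromosome. If reads cannot, request optical mapping (over 100×, molecule N50 above 230 kb).
6. Record a lone heterozygous deletion only with normal dosage at all other exons and no credible second variant from relaxed or small-variant calling, because either could change the diagnosis.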